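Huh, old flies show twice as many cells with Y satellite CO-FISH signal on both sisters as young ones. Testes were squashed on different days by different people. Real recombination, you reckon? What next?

I wouldn't call it recombination yet. My bet is the prep, and at present you can't separate age from day or operator.

First ask what fixative each person used. The usual 45% acetic acid mix can give signal without BrdU, probably because acid breaks let exonuclease III attack either strand. Use 13% acetic acid/4% formaldehyde for 4 to 5 minutes.

If your slides get denatured, incomplete removal of the new strand also leaves signal on both sisters. Thicker squashes or heavier fixation restrict exonuclease access, and UV dose and enzyme activity can vary between runs. Next is poorer BrdU incorporation in old flies, which tend to eat less and have slower germline divisions. That one would survive a perfectly matched repeat and look like biology.

Meanwhile, blind your existing images and measure each sister's intensity. An exchange within the satellite divides the signal, so the two spots should add up to roughly one normal spot on that slide. Artifacts tend to leave a full spot plus extra signal on the sister. If the doubles cluster on particular slides or in thick patches, suspect the prep. Check that you're comparing the same cell stages, too.

Then repeat with one person squashing both ages on the same day, ideally side by side on coded slides, with one UV and exonuclease run. Aim for about ten males per age in each of three batches, and treat the fly as the replicate. Use differently colored probes for the two strands, hybridized sequentially to undenatured slides. A real exchange should swap both colors reciprocally, whereas artifacts tend to leave them overlapping. Include a no-BrdU control, which should be blank. If it isn't, try less acid. Probe a satellite on another chromosome too, since doubles at both loci in one cell suggest a technical problem.

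Stain some undigested testes from each age with anti-BrdU as well. If the old ones are weaker, adjust feeding to cover one full S phase. If labeling matches and the control is blank, try doubling the UV and digestion times, which should reduce doubles from incomplete digestion but leave true exchanges.

If reciprocal swaps stay higher in old males, I'd believe it, and confirm with conventional sister chromatid differential staining after two rounds of BrdU.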